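Blisters rise on the membranes of BeHAPe cells, a human line used for electrical recording, when they are pipetted hard or resuspended in fresh medium. An electrode then struggles to seal against them. The fragility probably comes from a stray mutation, but ordinary handling brings it out.

Yeast mutants unable to make the sugar trehalose suffer less visibly. They die while being diluted in saline for colony counting, probably from osmotic shock, so the plates understate how many were alive. The injuries differ, but in each case a preliminary step damages the cells before the measurement begins. Apply this to a worked case.

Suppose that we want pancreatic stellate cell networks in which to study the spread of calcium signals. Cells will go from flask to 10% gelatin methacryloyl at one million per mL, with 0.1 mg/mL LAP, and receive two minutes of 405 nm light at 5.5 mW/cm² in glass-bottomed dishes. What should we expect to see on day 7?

The counterpart of pipetting and dilution is light curing, which surrounds the cells with reactive chemistry. Missing connections, like missing colonies, could then be blamed on the cells themselves. Analogy cannot tell us how severe the injury will be, but these cells are known to be vulnerable: LAP plus light can kill them at nominally gentle doses, probably through radicals. Expect round, isolated cells, many dead, which could be misread as quiescent and poorly communicating.

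A harmful diluent can be replaced, whereas this gel needs its radicals to set. Protection therefore goes inside the cells. Incubate them in 5 mM N-acetylcysteine for two hours, wash three times with PBS, then harvest and embed. Expect improved, though incomplete, survival and connected, star-shaped cells by day 7. Confirm viability in a spare gel before recording.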